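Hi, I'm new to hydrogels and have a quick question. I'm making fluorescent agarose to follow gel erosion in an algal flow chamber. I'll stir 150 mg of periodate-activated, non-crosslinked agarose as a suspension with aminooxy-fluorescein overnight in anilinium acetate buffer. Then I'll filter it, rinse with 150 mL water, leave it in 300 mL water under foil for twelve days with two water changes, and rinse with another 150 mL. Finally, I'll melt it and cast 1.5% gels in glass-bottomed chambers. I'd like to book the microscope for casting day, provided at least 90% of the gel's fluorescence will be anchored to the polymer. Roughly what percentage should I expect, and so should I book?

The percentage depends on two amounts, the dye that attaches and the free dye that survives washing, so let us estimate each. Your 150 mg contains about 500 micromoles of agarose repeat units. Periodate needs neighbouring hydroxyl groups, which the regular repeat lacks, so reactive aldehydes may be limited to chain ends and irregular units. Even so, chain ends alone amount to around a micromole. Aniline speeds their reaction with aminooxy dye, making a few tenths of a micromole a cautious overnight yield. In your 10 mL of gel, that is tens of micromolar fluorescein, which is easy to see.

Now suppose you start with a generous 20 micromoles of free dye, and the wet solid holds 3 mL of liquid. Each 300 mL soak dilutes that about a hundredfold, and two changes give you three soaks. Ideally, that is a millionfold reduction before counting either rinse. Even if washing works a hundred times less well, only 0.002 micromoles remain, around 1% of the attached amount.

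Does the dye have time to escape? Nothing in those sums establishes that it does. They describe dye in the liquid and say nothing about dye lodged in the solid. Against 0.3 micromoles attached, you can tolerate only about 0.03 unattached, which is under 0.2% of the starting amount we supposed. Very slight retention would therefore defeat you, and melting would spread that dye through the gel.

This shows the margin is fragile, but it cannot predict your percentage. For that we must rely on what tends to happen when agarose is washed this way: around half the fluorescence remains mobile, even after many days. Treat that as a loose figure, with limited evidence behind it and no proven cause. You can see it for yourself by bleaching a small spot in a cast gel, because only mobile dye refills the spot.

So expect roughly 50% anchored, and don't book yet. Dissolve your labelled agarose in 20 mL DMSO, precipitate it with acetone, soak it overnight in 200 mL acetone, then rinse and dry. This usually removes the free dye, but run the bleaching check before reserving your session.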